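Deep sequencing of tumour mitochondria is meant to count mutations, including those in a small minority of DNA copies. But the faintest signals include artifacts, of unknown origin, which further reading simply reproduces. Whenever we search many normal things for a few abnormal ones, a slight but persistent error can furnish much of the catch.

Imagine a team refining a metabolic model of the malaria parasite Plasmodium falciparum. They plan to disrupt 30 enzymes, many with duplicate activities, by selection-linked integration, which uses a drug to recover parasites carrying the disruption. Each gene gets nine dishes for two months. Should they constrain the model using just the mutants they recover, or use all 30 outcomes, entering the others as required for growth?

The enzymes that the parasite can spare correspond to normal DNA positions, and a disruption that fails for technical reasons corresponds to a false mutation. More dishes reproduce a troublesome construct's failure. Sparse evidence puts such failures near one in six dispensable genes, so the model could acquire about five imaginary requirements.

Sequencers can raise their threshold, but an empty dish offers no signal to filter. The team should use just the verified mutants and enter the others as undetermined, because in a redundant set most may be dispensable. To settle one, they should excise the gene with an inducible switch, confirm its removal, and watch about four growth cycles beside mock-treated parasites. It becomes a requirement in the model only if multiplication stops.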